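## Silver and iridium in the same section

When you counterstain sections for metal-tag imaging, such as X-ray fluorescence or imaging mass cytometry, stains with well-separated signals can still end up in the same deposits. In formalin-fixed, paraffin-embedded pellets of epithelial cell lines, an iridium DNA intercalator followed by a Tris-buffered saline (TBS) wash and 10 µM aqueous silver nitrate for five minutes gives flakes containing both metals. If you read silver as an independent tissue outline, you can mistake these deposits for sample. Silver still appears throughout cells, so a visible outline does not rule out flakes.

## Where the flakes come from

Silver probably precipitates together with the intercalator. Another possibility is that chloride left from the TBS precipitates silver, which then traps iridium. Per-cell silver and iridium intensities also correlate, probably because of the flakes, so don't interpret that correlation biologically.

## Staining without silver

Leave silver out of iridium-stained sections, which avoids silver flakes whichever explanation is right. For cell segmentation, average well-stained cytoplasmic and membrane channels, after scaling each channel's 0.5th to 99.5th percentile range to 0–1, and pair the result with a nuclear channel. If you need a whole-tissue outline, check that this composite covers your tissue.

## Checking for shared deposits

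Overlay the silver and iridium images and look for flakes in both. Agreement between iridium and histone H3 cannot clear the stain, because the two correlate highly even when flakes are present.

If silver is essential, compare four adjacent sections: iridium alone, silver alone after TBS, both with TBS between, and both with thorough water washes between. Flakes with either stain alone mean that the combination is not the whole problem. Water washing is the first remedy to try, but rely on it only if flakes form with TBS between the stains and disappear with water.

Don't assume that the flaking carries over to silver without iridium, other concentrations or staining orders, or intact tissue or frozen sections. Check there first.

## What you can keep

Iridium staining without silver cannot form these mixed flakes, so they are no reason to change it. Cell pellet sections that already received both stains remain useful: antibody channels show their expected patterns, and iridium still carries nuclear information, although the flakes appear in that channel too.

For new iridium-stained sections, omit silver and take cell boundaries from other channels, unless your own controls show that the combination is free of flakes.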